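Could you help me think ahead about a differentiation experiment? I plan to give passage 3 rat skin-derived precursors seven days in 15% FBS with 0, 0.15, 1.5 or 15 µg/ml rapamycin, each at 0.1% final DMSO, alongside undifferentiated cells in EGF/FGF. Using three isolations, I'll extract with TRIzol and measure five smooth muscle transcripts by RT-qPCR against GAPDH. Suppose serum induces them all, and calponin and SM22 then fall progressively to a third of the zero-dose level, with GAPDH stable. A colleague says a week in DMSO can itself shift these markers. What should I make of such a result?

You could conclude that rapamycin dose-dependently reduces calponin and SM22 transcripts during serum-driven differentiation, by about two thirds at the top dose.

DMSO can influence differentiation, but your zero-dose cells get the same 0.1% for the same seven days. Any solvent effect is therefore already in your baseline and cannot explain a decline that follows rapamycin concentration. That level is also well below the roughly 1–2% usually used to drive differentiation, so it is an unlikely source of the induction in serum. Stable GAPDH argues against a normalisation artefact. Report each transcript relative to the zero-dose vehicle group, with the three isolations as your biological replicates.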